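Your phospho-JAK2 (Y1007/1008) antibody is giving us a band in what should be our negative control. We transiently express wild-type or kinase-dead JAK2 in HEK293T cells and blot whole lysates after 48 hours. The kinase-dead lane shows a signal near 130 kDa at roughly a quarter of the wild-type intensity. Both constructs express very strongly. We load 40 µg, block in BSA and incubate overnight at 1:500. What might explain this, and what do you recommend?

The likeliest explanation is that endogenous JAKs phosphorylate your kinase-dead protein, which retains Y1007/1008 if it is an ATP-site mutant. With such strong expression, the antibody may also bind unphosphorylated JAK2 weakly.

1. Treat lysate with lambda phosphatase, omitting inhibitors, alongside a mock-treated aliquot. Loss of the band indicates real phosphorylation. If both constructs fall to the same residual signal, that remainder is phospho-independent binding.
2. Include an empty-vector lane to check for endogenous JAK2 or a cross-reacting protein, and normalize to total JAK2.
3. Transfect five- to tenfold less DNA, harvest at 24 hours, load 10 to 20 µg and dilute the antibody to 1:1,000 or 1:2,000. This should reduce both sources of signal.

If the band persists, use Y1007F/Y1008F as your negative control, since it removes the sites themselves.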